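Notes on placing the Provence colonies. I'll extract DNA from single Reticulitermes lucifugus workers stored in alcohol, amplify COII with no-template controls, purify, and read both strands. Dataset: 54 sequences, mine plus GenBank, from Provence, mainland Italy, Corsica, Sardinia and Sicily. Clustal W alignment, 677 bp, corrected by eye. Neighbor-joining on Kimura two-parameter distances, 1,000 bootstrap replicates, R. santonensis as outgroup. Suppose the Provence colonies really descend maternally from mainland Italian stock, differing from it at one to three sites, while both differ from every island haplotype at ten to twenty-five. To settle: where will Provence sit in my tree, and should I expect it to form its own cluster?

Neighbor-joining builds the tree from pairwise distances, and mitochondrial COII traces the maternal line. Over 677 bp, Provence is roughly 0.1–0.4% from mainland Italy, while both are roughly 1.5–3.7% from the islands. At these distances, repeated substitutions at a site are rare and the Kimura correction is slight.

Would parsimony or likelihood group them differently? That would take saturation, very unequal rates or nearly balanced conflicting sites. Here divergence is low and the smallest island difference is over three times the largest Provence–Italy difference, so changing methods should only shuffle closely related tips.

Provence will therefore sit with mainland Italy in one group, apart from the island haplotypes, probably with high bootstrap support. I should not count on a separate Provence cluster. If my colonies share substitutions absent from Italy, they may form a shallow subgroup, with modest support if it rests on one site. Otherwise they will fall among the Italian sequences on very short branches. Either arrangement fits mainland Italian maternal descent.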